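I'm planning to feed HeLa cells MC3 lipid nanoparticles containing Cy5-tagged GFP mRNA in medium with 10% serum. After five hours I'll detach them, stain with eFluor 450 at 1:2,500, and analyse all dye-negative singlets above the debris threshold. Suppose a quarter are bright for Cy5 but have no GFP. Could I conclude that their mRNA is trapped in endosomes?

You would be assigning a specific mechanism to cells defined by two absences, no protein and no death signal. An absent death signal is only as informative as the probe is sensitive. Injured cells that escape detection can retain what they took in while doing nothing with it, which looks just like a block in one delivery step. You could therefore overestimate trapping and pursue an escape problem when the trouble is toxicity.

Your whole quarter could arise that way. If 40% of singlets are damaged and the dye removes half of those, they make up 20 of every 80 remaining cells.

In this system, particles can damage cells within hours, lowering forward scatter and nearly abolishing expression while uptake stays near normal. Expect eFluor 450 to flag about half, possibly because probes cross injured membranes unequally. Back-gate your Cy5-positive, GFP-negative cells onto scatter, and check an unfixed sample with propidium iodide (5 µg/mL) and Annexin V, which flag essentially all of them. Use parallel wells with non-fluorescent particles and cargo if channels overlap. Call the low-scatter, stain-positive cells damaged, and consider trapping for those in the healthy main population.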